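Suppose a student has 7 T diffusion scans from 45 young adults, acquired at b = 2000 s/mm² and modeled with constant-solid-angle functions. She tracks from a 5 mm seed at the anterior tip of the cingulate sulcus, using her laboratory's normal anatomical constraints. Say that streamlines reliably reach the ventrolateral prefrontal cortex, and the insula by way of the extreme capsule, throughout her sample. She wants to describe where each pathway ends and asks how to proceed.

**1. When does tracking from this seed need special treatment?**

It needs attention when the insular or ventrolateral prefrontal route fails to appear reliably. That is common with this model in humans, because anterior–posterior orientations prevail in deep frontal white matter and stop streamlines from heading laterally. In that event, one divides each directional amplitude in that region by its standard deviation across participants and repeats the tracking.

**2. Which fact decides the matter for this student?**

Her ordinary tracking already delivers both routes throughout the sample. Her scanner, model and seed resemble those for which the failure is common, but the decision depends on whether the pathways appear. They do, and they agree with the routes known from macaque tracing, so there is nothing to recover.

**3. What should she do next?**

She should keep the uncorrected tractography. She can use probabilistic tracking to map endpoint densities in each target and deterministic tracking to display the trajectories. She should then report those results with her seed definition and tracking settings.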